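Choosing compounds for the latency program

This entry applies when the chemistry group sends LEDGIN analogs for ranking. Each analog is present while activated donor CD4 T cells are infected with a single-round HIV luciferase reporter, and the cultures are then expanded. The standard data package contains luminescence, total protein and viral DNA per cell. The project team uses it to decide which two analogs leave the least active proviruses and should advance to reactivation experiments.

1. Take the copy number used for ranking around day 3, by nested Alu-LTR qPCR normalized to a single-copy gene. Cells expressing the reporter appear to be outgrown in dividing primary cultures, while silent proviruses persist. Waiting a week for unintegrated DNA to clear therefore changes the population being scored, and changes it differently for each analog. Total DNA qPCR cannot substitute on day 3 because it includes unintegrated forms.

2. Include vehicle and a raltegravir series on every run, matching all compounds by multiples of their IC50. Raltegravir provides the reference for having fewer integrations. Treat its highest doses cautiously, since these can also leave stable, weakly expressed proviruses.

3. Measure luciferase per unit protein in the day 3 harvest, so that signal and copy number describe the same cells.

4. Calculate residual integration as F(d) = I(d,3)/I(0,3), where I(d,t) is integrated copies per cell at dose d on day t. Fit the integration curve to these values.

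5. Divide vehicle-normalized luciferase by F(d), and rank analogs on the result at matched doses. Lower values suggest less expression per provirus. A ranking from late samples would describe only survivors, against a vehicle control that may have lost its strongest expressers.

6. Repeat Alu-LTR qPCR on the same cultures around day 7 and calculate R(d) = I(d,7)/I(d,3). The late harvest inflates apparent residual integration by R(d)/R(0). If that factor rises with dose, label late counts as persisting proviruses, because a good silencer could otherwise pass for a poor integration inhibitor. Accept late data when retention is similar across doses. Normal cell counts do not establish this.

7. Confirm close rankings with additional donors and neighboring harvest days. The evidence for selection comes from few donors, outgrowth is inferred, and day 3 may not be free of it. Retargeting may also alter Alu-LTR detection and affect the ranking, although this should largely cancel within R(d).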